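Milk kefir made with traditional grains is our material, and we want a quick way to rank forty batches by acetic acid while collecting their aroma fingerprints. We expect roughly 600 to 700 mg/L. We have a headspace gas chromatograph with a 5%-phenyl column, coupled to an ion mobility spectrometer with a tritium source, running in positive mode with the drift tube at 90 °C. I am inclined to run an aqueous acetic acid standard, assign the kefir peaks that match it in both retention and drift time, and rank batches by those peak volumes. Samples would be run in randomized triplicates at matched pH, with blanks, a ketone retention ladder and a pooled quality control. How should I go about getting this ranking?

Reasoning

A range of 600 to 700 mg/L spans only about fifteen percent, so small biases could reorder forty batches. Acetic acid has a pKa of 4.76, leaving roughly seventy percent in its volatile, neutral form at pH 4.4. Matching pH holds that fraction steady, so dissociation should not disturb the ranking. The acid also sticks to surfaces, but blanks and randomized triplicates should expose carryover and keep it from favouring particular batches.

The column is more troubling. On a 5%-phenyl phase, acetic acid tails and elutes close to ethyl acetate, which the yeasts in traditional grains produce in varying amounts. The ester escapes from water thousands of times more readily, so even a few milligrams per litre could outweigh our acid in the headspace.

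We would normally trust drift time to separate them. However, protonated ethyl acetate can lose ethene to become protonated acetic acid, and a hot drift tube encourages fragmentation. At 90 °C, we therefore risk seeing a peak that matches the standard in both retention and drift time but comes partly from the ester, although results differ between laboratories and some setups resolve the two. An aqueous acid standard cannot reveal that, and the pooled control would simply reproduce it.

Even without fragmentation, the tritium source supplies a limited pool of reactant ions for which coeluting compounds compete. Ethyl acetate has the higher proton affinity, so it can take charge from the acid. Peak volume could thus rise or fall with yeast activity at constant acetic acid. We cannot say how much fragmentation this instrument will cause, but we can be fairly confident that the combined interference threatens differences this small.

The ranking should come from an enzymatic acetate assay on clarified, diluted kefir, run in triplicate, with batches tied where they differ by less than its precision. We can keep the ion mobility runs for aroma fingerprints, running ethyl acetate alone under the same settings before labelling any peak as acetic acid.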